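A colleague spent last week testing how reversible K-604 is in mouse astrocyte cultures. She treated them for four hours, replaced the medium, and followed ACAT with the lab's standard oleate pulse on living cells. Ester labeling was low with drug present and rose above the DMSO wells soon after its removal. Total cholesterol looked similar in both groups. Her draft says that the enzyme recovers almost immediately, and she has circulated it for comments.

The pulse reports cellular esterification flux, which cannot establish how much enzyme has recovered. During inhibition, cholesterol builds up in the membranes around ACAT. Even partial recovery can then push labeling above DMSO. Similar total cholesterol is no reassurance, because a local increase can vanish in a whole-cell measurement.

She should repeat the series with substrate equalized. At each time, including before washout, she should lyse both groups in 50 mM Tris containing 2.5% CHAPS, 1 M KCl and 1 mM EDTA. The essential step is reconstituting 10 µL lysate in 100 µL cholesterol-rich micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol). Five minutes on ice are followed by ten at 37°C with about 10 nmol radioactive oleoyl-CoA bound to albumin. She can then isolate the ester by TLC and compare background-corrected activity per milligram with matching DMSO wells.

Unwashed samples should stay inhibited despite dilution, and product must be linear with time and protein. Any remaining overshoot calls for checking cholesterol saturation and ACAT abundance.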